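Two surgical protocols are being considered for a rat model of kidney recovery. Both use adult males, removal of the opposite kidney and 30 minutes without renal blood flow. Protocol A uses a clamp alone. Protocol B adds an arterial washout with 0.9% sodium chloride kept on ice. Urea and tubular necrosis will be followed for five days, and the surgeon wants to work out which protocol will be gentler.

The washout fluid is plain saline. Ischemia stalls sodium pumps, so replacing buffered blood with salt water plausibly increases swelling. Net injury is the warm injury, minus what cooling saves, plus what flushing adds. Half an hour warm does little damage, so the saving is small and B can be worse for longer.

Saline is about equally damaging at 4 and 15 °C, so change the fluid: if washout is needed, use preservation solution, ideally at 4 °C. Reports conflict, so confirm the ranking by running both fluids alongside A.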